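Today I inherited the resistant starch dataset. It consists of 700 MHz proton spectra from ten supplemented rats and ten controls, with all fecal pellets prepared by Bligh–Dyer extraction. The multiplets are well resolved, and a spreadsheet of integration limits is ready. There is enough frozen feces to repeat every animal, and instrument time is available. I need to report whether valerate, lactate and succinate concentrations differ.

Good resolution tells me nothing about what lies underneath those multiplets. These extracts can carry broad background that varies between animals, and the spreadsheet would count it as metabolite. If it makes up a fifth of an integral, my answer is 25% too high. Weak peaks suffer most, and normalizing will not help.

First I'll superimpose the spectra on a common scale and see whether the valleys at 1–5 ppm spread apart or track diet. If they are flat and coincide, I can use the spreadsheet.

If they spread, I have the material for the best remedy, which is ultrafiltration. I'll prepare fecal water from all twenty rats, wash 3 kDa filters ten times to clear their glycerol, and spin the samples for 30 minutes at 14,000 × g and 4 °C. Once the new baselines agree, I'll integrate those spectra.

I won't pool old and new values, since Bligh–Dyer preparation tends to give lower concentrations. Fouled filters may also hold back metabolites, and recovery is poorly documented, so I'll spike my three targets into spare aliquots before filtering.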